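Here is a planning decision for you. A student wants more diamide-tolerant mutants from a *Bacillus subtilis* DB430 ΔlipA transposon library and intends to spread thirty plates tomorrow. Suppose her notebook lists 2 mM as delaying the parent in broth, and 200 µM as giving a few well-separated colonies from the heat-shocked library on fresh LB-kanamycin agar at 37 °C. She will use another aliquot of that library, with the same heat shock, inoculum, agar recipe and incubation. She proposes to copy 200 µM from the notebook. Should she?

The usual move is to reuse a recorded dose, and its flaw is that the dose may belong to different conditions. Take the figure from broth and you lose the screen, since even a fifth of it leaves this heat-shocked library without colonies for 40 hours on selection agar. Now notice where her number comes from. It describes the same library, pretreatment, inoculum and plates that she will use tomorrow, and it gives separate colonies. Another titration would only repeat what she has. She should pour all thirty plates at 200 µM and proceed.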